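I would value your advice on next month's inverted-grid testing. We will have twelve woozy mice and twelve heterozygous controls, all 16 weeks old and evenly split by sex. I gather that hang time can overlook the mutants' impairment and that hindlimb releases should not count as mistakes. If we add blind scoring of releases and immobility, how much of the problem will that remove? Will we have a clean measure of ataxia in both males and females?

It will address both scoring problems, though it will not give you a pure measure of ataxia. In this line at this age, releases and immobility separate the genotypes when latency does not. Controls release roughly twenty times as often, so removing releases from the error total stops that behavior from reversing your ranking. Mutants pause about three times per trial, while controls rarely stop.

Some limits remain. Better motor ability is the likely reason for the extra releases, but exploration may contribute. The mutants' deficit could come from cerebellar damage, early muscle disease or both. Immobile time distinguishes the groups in each sex, whereas the release difference is established only with the sexes combined.

I would proceed as follows.

1. Record every trial on video, ending at 120 s, and code the files for a scorer who is blind to group.
2. Count one release each time the hindpaws come off while the forepaws stay on. Keep this out of all error totals, and list missed grasps and grip loss leading straight to a fall separately.
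3. Inspect pause lengths in coded pilot videos, trying a 1 s minimum first. The average pause is a little under 3 s, so a 3 s minimum could throw many away. Fix the rule, then count episodes and sum immobile time.
4. Record latency and how many animals reach the cutoff. Long, similar hangs do not show that function is normal.
5. If hang times differ, divide each mouse's counts and immobile time by its time on the grid.
6. Before relying on releases in one sex alone, add beam walking and run Spearman correlations within each genotype. Fewer missteps with more releases, and more missteps with more immobility, support the interpretation. The reverse argues against it.

For next month, report latency, immobility and pooled releases separately, and use immobile time for the comparison within each sex. Describe the deficit as motor impairment, with releases as a probable sign of better function.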